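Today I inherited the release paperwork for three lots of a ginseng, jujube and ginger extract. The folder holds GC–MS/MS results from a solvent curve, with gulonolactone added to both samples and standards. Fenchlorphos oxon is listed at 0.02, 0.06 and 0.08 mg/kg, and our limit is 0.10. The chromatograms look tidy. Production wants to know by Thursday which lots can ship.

Fenchlorphos oxon, like paraoxon-methyl, can give only about half as much signal in herbal matrix as in solvent, even when both contain gulonolactone. So I cannot count on oxons erring high. The protectant may actually be part of the cause, though that is unproven.

Doubling for triage gives me 0.04, 0.12 and 0.16 mg/kg, so I will hold the last two lots. I cannot report those estimates, because the factor may not carry over to our product.

I need solvent standards (A), spikes after cleanup (B) and spikes before extraction (C), bracketing 0.10 mg/kg, each in triplicate with and without gulonolactone. After subtracting unspiked responses, B/A − 1 gives me the matrix effect and C/B the preparation recovery. I want C/A within 70–120%, with RSD at most 20%.

If omitting protectant fixes the oxon, I will inject it separately, since deltamethrin and others may benefit from keeping it. Otherwise I will try matrix-matched standards. Once an independent spike at the limit passes, I can requantify all three lots.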